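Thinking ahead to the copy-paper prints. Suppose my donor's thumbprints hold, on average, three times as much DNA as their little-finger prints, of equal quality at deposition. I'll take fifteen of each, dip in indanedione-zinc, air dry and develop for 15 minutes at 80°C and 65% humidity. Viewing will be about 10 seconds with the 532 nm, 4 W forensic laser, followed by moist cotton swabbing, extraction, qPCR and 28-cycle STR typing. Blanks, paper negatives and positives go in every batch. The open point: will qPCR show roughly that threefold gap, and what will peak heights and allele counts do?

The DNA begins as cells and cell-free material on and between the paper fibres. A threefold gap survives any step that removes the same proportion from both kinds of print, so what matters is whether a loss depends on the starting amount.

Development is the first possible source of loss. The largely nonpolar indanedione carrier dissolves little DNA, and the reagent reacts chiefly with amino acids. Fifteen humid minutes at 80°C may cause modest damage, but should leave most STR-length targets intact. DNA barely absorbs at 532 nm, and ten seconds of a beam spread for viewing should cause little heating or dye-mediated damage. Both groups also receive the same exposure.

Recovery is the larger loss. Moist swabbing leaves DNA in the paper, cotton retains some more, and extraction loses a further share, potentially worsened by paper fillers. However, fingerprint quantities are far too small to saturate a swab or extraction, so these losses should be roughly proportional. Erasing the gap would require thumbs to be recovered a third as efficiently, which is unlikely if each whole print is swabbed. The qPCR internal control would reveal appreciable inhibition.

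The remaining risk is reaching the detection floor. A diploid cell contains about 6.6 pg, so aliquots holding a few cells' worth give noisy quantities and allele dropout. This will blur individual comparisons, but would conceal the average gap only if most prints fell near the detection limit or paper background.

qPCR should therefore show roughly threefold more DNA from thumbs on average, with low yields and overlap between prints. With equal extract volumes, thumb peaks should be roughly three times higher, although normalising template input would shrink that difference. Allele counts should also favour thumbs, but not in fixed proportion, because they depend on the calling threshold and plateau at a full profile. At 28 cycles, partial or empty profiles will be commoner from little fingers.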